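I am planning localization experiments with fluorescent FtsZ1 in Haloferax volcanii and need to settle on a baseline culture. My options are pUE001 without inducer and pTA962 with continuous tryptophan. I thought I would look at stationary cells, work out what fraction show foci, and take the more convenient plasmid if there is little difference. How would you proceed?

Measure how bright the foci are as well, at identical, nonsaturating settings, because the fraction hides the difference. For FtsZ1:Dendra2Hfx in WR806 after three days in HV-Cab at 42°C, foci are similarly common either way. Induced pTA962 typically produces one large focus, which often survives regrowth. Uninduced pUE001 produces multiple small ones, around tenfold fainter, which are gone within 12 hours of regrowth. Work under those conditions, choose pUE001, omit tryptophan at every stage, and image 12 to 18 hours after diluting into fresh medium.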